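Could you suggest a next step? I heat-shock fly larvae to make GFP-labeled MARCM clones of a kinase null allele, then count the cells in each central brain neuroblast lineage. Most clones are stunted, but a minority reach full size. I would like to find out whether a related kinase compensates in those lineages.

First establish that the full-sized clones are mutant. Central brain neuroblasts can heritably switch off an intact tub-GAL80, so their lineages turn green while remaining heterozygous. This can account for something like a fifth of clones, depending on the insertion.

Repeat the experiment with an antibody against your kinase in a spare channel. Call every clone's genotype blind to its cell count, analyze the confirmed mutants, and report how many failed. Measure background too, by counting clones per lobe in siblings given no heat shock. Pursue compensation only if confirmed mutants still reach full size.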